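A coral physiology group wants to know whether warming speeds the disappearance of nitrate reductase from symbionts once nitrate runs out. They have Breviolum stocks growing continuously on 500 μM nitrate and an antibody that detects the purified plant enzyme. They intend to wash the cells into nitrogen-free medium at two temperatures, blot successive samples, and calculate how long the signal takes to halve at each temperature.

The fraction remaining is S(t)/S(0), where S is the background-corrected nitrate reductase band divided by cytochrome f. A halving time therefore requires a measurable S(0). Yet steadily fed stocks may show no band even while assimilating nitrate. The protein accumulates when starved cells meet nitrate again, so begin with four nitrogen-free days, then give 500 μM nitrate without ammonium under about 150 μmol photons per square metre per second. Wash after three to six hours, piloting this timing for your strain. Sample immediately and often, because the band can disappear within six hours.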